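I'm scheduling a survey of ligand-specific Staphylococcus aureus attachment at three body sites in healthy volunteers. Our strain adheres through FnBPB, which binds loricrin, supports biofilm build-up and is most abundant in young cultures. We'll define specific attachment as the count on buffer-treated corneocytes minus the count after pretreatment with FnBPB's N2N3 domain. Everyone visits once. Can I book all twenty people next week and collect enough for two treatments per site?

The bookings depend on that subtraction, and its baseline comes from a reagent whose parent protein makes cells cohere. A blocked sample represents background only if the block attracts nothing itself. A self-associating reagent may refill the sample with binding of its own making.

Your FnBPB fragment could tether bacteria by their surface FnBPB, inflating the number you subtract. Specific attachment would look negligible everywhere, and you would have no material left to find out why.

That mechanism is still conjecture, but the adhesin's own domain can indeed leave counts at buffer levels, with aggregates, even when no zinc is added. Book three volunteers first, and collect enough for five conditions per site. Four are buffer, the FnBPB domain, the corresponding domain of ClfB, which also binds loricrin, and the nonbinding ClfA domain. Apply each protein at 6 µM for 40 minutes at room temperature, then wash. The fifth uses adhesin-negative bacteria to establish background.

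Take the reduction with ClfB as your measure of attachment to shared ligands, and record the clumped fraction beside every total. Schedule the remaining visits once ClfB inhibits at your sites and ClfA doesn't.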